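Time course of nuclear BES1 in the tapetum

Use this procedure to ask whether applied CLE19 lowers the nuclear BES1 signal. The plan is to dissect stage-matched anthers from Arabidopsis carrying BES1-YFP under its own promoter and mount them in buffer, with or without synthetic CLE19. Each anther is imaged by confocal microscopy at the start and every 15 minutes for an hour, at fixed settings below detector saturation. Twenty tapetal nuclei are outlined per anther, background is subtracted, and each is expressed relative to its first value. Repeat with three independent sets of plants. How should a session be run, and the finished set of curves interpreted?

Run treated and buffer-only anthers together in every session, and read the effect of CLE19 as the difference between their curves. Alternate the two conditions, keeping the delay from dissection to first image short and equal. At each time point, collect a small z-stack with the same settings so that the same twenty nuclei can be followed. Average the normalized nuclei within each anther, then the anthers within each plant set, and compare conditions across the three sets.

A consistently greater fall with CLE19 means that the peptide lowers nuclear BES1-YFP signal. If controls finish at 0.90 of their starting value and treated anthers at 0.63, for example, the reduction due to treatment is 30%. Overlapping curves mean that applied peptide had no detectable effect within the hour.

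The comparison is needed because fluorescence can fade without any peptide, through photobleaching or the stress of excision. Could that create a false response? It would have to affect treated anthers more, yet both groups undergo the same dissection, time in buffer and five rounds of imaging. Bleaching should be modest and remove a similar fraction from each, so it cancels in the treated-to-control ratio.

Normalizing to the first image removes differences in starting brightness from expression or tissue depth, while unsaturated detection keeps the signal proportional to fluorescence. Nuclei in one anther share their surroundings, so the three plant sets supply the independent replication.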